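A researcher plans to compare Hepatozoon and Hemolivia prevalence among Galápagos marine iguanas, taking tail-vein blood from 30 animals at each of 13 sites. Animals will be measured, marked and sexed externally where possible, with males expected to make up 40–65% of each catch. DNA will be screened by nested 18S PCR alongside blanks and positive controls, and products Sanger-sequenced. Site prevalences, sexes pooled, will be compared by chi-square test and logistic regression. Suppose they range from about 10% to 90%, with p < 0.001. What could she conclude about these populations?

With 30 animals per site, each prevalence is fairly imprecise, with a 95% interval of roughly ±18 percentage points near 50% and somewhat less at the extremes. A spread from 10% to 90% is far larger than that, as the p value confirms. Clean blanks and working positive controls would support the PCR calls, and sequencing would establish which parasites were amplified.

Because the sexes are pooled, could male-heavy catches simply look more infected? The proportion of males differs between sites by at most 25 percentage points. Even if every male were infected and no female were, that would produce only a 25-point difference in prevalence. A more plausible sex difference of 20 points would shift the comparison by about 5 points. Sex ratio therefore cannot explain an 80-point spread, and pooling is reasonable for this question.

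The overall test does not mean that every pair of sites differs, so sites with similar values should not be ranked. She should report each estimate with its confidence interval, using the sequences to assign infections to Hepatozoon or Hemolivia.

She can conclude that the prevalence of these blood parasites really does differ greatly among the sampled populations, with infection detectable in only a small minority of iguanas at some sites and in most animals at others.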